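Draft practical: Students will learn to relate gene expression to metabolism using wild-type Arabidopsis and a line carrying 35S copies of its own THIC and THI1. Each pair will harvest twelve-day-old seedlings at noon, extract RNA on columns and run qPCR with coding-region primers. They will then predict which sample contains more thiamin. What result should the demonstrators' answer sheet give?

Comments: The exercise reads one component's behaviour from a sum. That fails when the other components hold steady or move the opposite way. In cells lining blood vessels, for instance, a signalling protein can be blocked at the bottom membrane while a whole-cell assay shows undiminished activity.

Your students will be adding native RNA to transgenic RNA, and may find little difference between samples. They would then predict equal thiamin, possibly very wrongly. Double lines can contain over tenfold more free thiamin with near-normal totals for both genes. The likely explanation is reduced native expression. THIC has a riboswitch that responds to the vitamin, but THI1 can drop without one, for unknown reasons.

The sheet should allow for normal totals, and promise no particular thiamin gain until this line is measured.

1. Add a primer pair for a transcribed region unique to each construct, which should give nothing in wild type.
2. Have seedlings from the same plates analysed by LC–MS/MS for free thiamin, thiamin monophosphate and thiamin pyrophosphate.
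3. Ask students to judge the line from transgene signals and individual vitamin forms, reporting free thiamin separately from total B1.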